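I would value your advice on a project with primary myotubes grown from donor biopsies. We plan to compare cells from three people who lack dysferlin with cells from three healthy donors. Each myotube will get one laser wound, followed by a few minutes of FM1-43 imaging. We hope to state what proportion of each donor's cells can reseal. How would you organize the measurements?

Begin with a pilot that follows the same cells for an hour. My reason comes from a different system, an immortalized human line partly depleted of annexin A6. There, brief imaging leaves about half the cells without a verdict, yet most wounded knockdown cells subsequently detach and few controls do. Counting definite leaks can thus underplay an effect. Even that result differs among labs, and it is not established for dysferlin or primary cells, so you must look in your own.

Seed each donor's cells on gridded coverslips and locate both targets and neighbors to leave unharmed. Pick a laser setting that most healthy cells survive. Use healthy cells with and without calcium to begin defining repaired and unrepaired traces, keeping an undetermined class between them.

An hour after wounding, account for every cell, including those that have gone, and apply a viability stain. See whether unrepaired traces foretell loss, as poor adhesion could also remove cells.

Should the traces split neatly, dye may be all you need. Should unharmed cells detach or dead ones persist, set attachment aside. If traces are murky and the patients' excess loss follows only wounding, give loss, viability and all three trace classes for each donor.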